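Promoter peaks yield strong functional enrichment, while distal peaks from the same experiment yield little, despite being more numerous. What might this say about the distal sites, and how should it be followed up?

Most likely, the distal sites are being assigned to the wrong genes, so weak enrichment says little about whether they function. A promoter peak usually identifies its target, whereas enhancers often skip the nearest gene, and numerous peaks can produce a list too broad to show enrichment.

I'd start by splitting the distal peaks by H3K27ac overlap and checking the motif in each group, then follow these possibilities:

- If marked sites carry the motif, suspect assignment. Link them to genes using ABC predictions, contact data from a similar cell type or, for human data, Poly-Enrich's pooled enhancer map. Use GREAT if none exists. Keep the original enhancer boundaries, since padding them rarely helps. For enrichment, give unlinked peaks to the nearest gene, because link maps are incomplete and dropping those peaks loses real signal.
- If only a minority are marked, inactive sites may be diluting the signal. Retest the active subset, or the strongest 2,000 peaks.
- If unmarked sites carry the motif, they may have another role. Check overlap with CTCF, repressive marks and repeat families.
- If they lack both motif and reproducibility, they are probably noise, so tighten the peak calls.

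Check the promoter result against expressed genes too. Terms such as translation and RNA processing often appear simply because active promoters attract peaks.

The best follow-up is to ask whether genes linked to distal sites respond to depleting the factor more than expression-matched unbound genes do, then test a few sites by CRISPRi. Real targets can span too many processes to enrich any GO term.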